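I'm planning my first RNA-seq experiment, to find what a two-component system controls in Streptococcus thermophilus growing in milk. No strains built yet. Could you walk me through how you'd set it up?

I'd compare wild type with a clean deletion of both kinase and regulator at two growth stages, using four independent cultures each, for 16 libraries. Delete both because a leftover partner may exchange phosphate with other systems, changing genes yours doesn't normally control.

1. Make an unmarked, in-frame double deletion and complement it with both genes at near-native expression. Natural transformation induced with ComS peptide works well in strains such as LMD-9. If the regulator is essential, use CRISPR interference.
2. Pilot growth in one batch of heat-treated 10% reconstituted skim milk at 42°C. Follow pH and viable counts, since milk is opaque.
3. Harvest around pH 6.0 and 5.5, before it sets, matching strains by pH. Include the inducing signal if you know it.
4. Stabilise samples immediately, disperse casein with sodium citrate, and pellet cold. Bead-beat, extract and treat with DNase. Practise on spare cultures until RNA integrity scores exceed 7, as extraction is the hardest step.
5. Order stranded, rRNA-depleted libraries at about 10 million reads each, mixing strains across processing batches.
6. Analyse with DESeq2 at a 5% false discovery rate, then confirm key hits by RT-qPCR, including the complemented strain.

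If money is tight, drop to three replicates. If you have extra, add both single deletions, treating changes absent from the double as possible side effects.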